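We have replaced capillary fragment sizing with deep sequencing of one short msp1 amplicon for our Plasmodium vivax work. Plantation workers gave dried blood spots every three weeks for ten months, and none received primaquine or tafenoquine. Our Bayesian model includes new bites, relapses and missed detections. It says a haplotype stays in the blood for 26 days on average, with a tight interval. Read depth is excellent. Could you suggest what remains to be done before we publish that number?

Plan to present 26 days as a probable lower bound. However deeply you sequence one locus, a relapse carrying the same haplotype looks like a continuing infection. Such models tend to divide long infections into brief ones linked by relapses, shortening both duration and time to relapse. A tight interval offers no protection.

1. Simulate your three-weekly schedule with true means of 25, 50, 100 and 150 days, varying the duration distribution's shape, detectability and relapse rate.
2. Refit with your priors unchanged, and plot fitted against true means. Every true value that returns about 26 days remains plausible. This step matters most.
3. Anchor detectability with spots collected a day apart and sequenced on the new platform.
4. Count consecutive positives, refit without relapses, and refit using alternate visits. Isolated positives and a persistently short estimate favor brief infections, although missed detections also break runs.

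Unless long durations are recovered, say that the mean may far exceed your upper limit and that relapse frequency is probably overstated. The evidence comes from one model family, so let your simulations settle the wording.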